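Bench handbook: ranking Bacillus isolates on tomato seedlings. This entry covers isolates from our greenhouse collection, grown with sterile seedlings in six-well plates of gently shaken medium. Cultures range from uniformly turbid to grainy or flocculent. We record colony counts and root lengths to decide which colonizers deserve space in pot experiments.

Plates count only what survives rinsing, and thick biofilms can mostly fall away.

1. Colonize twelve seedlings per isolate, plus imaging spares, for 48 hours to supply two assays.
2. Dip each twice, slowly, in fresh medium. Leave clinging flocs alone, because extra washing penalizes aggregating isolates.
3. Photograph spares before and after dipping to expose losses.
4. Harvest six roots. Pair each remaining seedling with an identifiable sterile partner in fresh medium for 48 hours at 90 rpm, then dip and harvest the partner. This captures spreading ability that direct counts miss.
5. Vortex roots for five minutes with glass sand in 1 mL of saline. Check dispersal microscopically, since a clump yields only one colony.
6. Plate dilutions. To allow for root size, calculate colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm).
7. Rank mean logs for each assay. When rankings disagree and shedding is heavy, favor partner counts, because direct counts are then lower bounds.
8. Test leaders in pots, since neither assay is known to predict soil performance.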